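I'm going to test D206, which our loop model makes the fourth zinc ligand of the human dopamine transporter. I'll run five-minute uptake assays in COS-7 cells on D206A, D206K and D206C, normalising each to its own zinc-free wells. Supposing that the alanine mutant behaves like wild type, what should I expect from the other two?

Uneven transfection needn't trouble you, since each construct is its own reference. What matters is that two of your tests add something, whereas the first mainly takes something away. An addition can disturb a process in which the original part had no role. Lysine's charge can act at a distance and cysteine can make a new contact, so either might appear to confirm a mistaken model.

You may see the IC50 rise roughly threefold with lysine and sevenfold with cysteine, the latter also deepening high-affinity inhibition. The cause is unknown, and results differ among labs, so verify this with full titrations, reporting both potency and the fraction inhibited.

Neither shift would cancel a silent alanine. Report that the side chain is unnecessary for inhibition and its contact doubtful, though not excluded. Then make the same substitutions at D191, and measure both residues' distances to the metal in zinc-bound structures. The outward-open cryo-EM structure puts D191 on zinc and D206 nearly 15 Å away, which should outweigh your loop.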